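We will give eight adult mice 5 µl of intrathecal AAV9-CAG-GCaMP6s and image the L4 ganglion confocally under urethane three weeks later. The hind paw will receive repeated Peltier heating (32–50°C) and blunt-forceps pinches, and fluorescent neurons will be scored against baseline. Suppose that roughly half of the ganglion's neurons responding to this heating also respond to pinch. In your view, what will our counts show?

A sensory neuron in this experiment takes up virus, accumulates GCaMP6s for three weeks, and then has its cell body exposed while its ending remains in the skin. Urethane largely spares peripheral firing. With the ganglion kept moist and perfused, a burst evoked by heat or pinch produces a calcium rise lasting seconds, followed by recovery between stimuli.

The first question is whether transduced neurons are representative. AAV9 need not label all classes equally, but intrathecal delivery with CAG reaches both small and large sensory neurons. Preferential labelling of large touch neurons would barely affect a fraction calculated among heat responders. The bias would have to distinguish heat-only from polymodal cells, both mostly small, and even a twofold preference would only move one half to one third or two thirds. A smaller shift is more likely.

The second question is whether the ending changes during testing. Repeated excursions to 50°C can sensitise or fatigue nociceptors, and pinching can inflame skin. Brief, spaced stimuli should mainly alter thresholds and response sizes, however, and a firm pinch is well above threshold for most mechanically sensitive nociceptors. Wholesale reclassification would require appreciable injury, which would show as rising baselines or drift between early and late trials.

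The counts should therefore show roughly half of the heat-responsive neurons also responding to pinch, provided the pinches cover the heated skin. The remainder will score as heat-only, alongside a separate pinch-only group and many labelled cells that respond to neither, often because they innervate other territory.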